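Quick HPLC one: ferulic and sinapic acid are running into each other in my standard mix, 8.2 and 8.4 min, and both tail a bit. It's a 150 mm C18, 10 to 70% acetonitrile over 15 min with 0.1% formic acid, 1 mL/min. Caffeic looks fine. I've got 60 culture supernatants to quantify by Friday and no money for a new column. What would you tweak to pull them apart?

Flatten the gradient first, since 4% per minute is steep for this pair. Try 15 to 25% acetonitrile over 15 minutes at 30 °C, followed by two minutes at 90% and seven minutes of re-equilibration. Keep the flow and formic acid as they are.

If they still overlap, hold isocratically at about 16 to 18%. Failing that, try 25 to 45% methanol over 15 minutes, which changes selectivity. Expect higher pressure, and confirm the elution order with single standards.

For the tailing, check these in order:

- The sample solvent may be too strong. Dilute the standards in starting mobile phase and inject 5 µL. Sharper peaks point to solvent or overload.
- The column or guard may be dirty. Flush with acetonitrile for 20 minutes and try a standard without the guard.
- The acids may be partly ionised. Make fresh eluent, or use 0.1% phosphoric acid if you're detecting by UV only.

Aim for a resolution of at least 1.5 at 320 nm, and check a spiked supernatant before committing, as medium components can coelute. Acidify and filter the samples, and use amber vials because light produces cis isomers that appear as extra peaks. At about 25 minutes each, 60 samples plus standards will take roughly 30 hours.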